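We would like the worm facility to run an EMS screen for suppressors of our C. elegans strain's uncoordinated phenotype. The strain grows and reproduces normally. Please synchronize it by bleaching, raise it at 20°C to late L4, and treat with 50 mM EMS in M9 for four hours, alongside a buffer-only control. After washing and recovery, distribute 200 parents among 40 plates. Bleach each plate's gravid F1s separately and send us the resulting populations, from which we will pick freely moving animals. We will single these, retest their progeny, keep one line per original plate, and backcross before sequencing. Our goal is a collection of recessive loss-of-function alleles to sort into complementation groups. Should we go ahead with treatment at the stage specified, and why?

At late L4, a hermaphrodite has a large population of germ cells but has not begun making embryos. EMS given then reaches many nuclei that will contribute separately to the F1, so I expect each F1 to carry its own set of heterozygous mutations. Much younger larvae would offer fewer targets and yield more duplicate alleles, while older adults would already contain embryos.

EMS also damages the parents' somatic cells and reduces fertility, which would worry me in a sickly strain. Yours grows and reproduces normally, 50 mM for four hours is a conventional dose, and the buffer control will reveal unusual toxicity. Any direct effect of the chemical on movement is two generations removed from the animals you will score.

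I next wonder whether bleaching could discard what you want. It kills the F1 mothers and keeps only the embryos inside them, but those are the F2, the first generation in which recessive suppressors become homozygous. A carrier mother should hold eggs much like her sisters, and about a quarter will be homozygous. Egg-retaining mutants may contribute extra embryos, but that should only modestly skew the sampling. Bleaching also leaves animals of similar age, which makes their movement easier to compare. Suppressors masked by a maternal contribution would be missed, as would lethal alleles, but those are ordinary limits of an F2 screen and do not stand in the way of a useful collection.

For complementation, my main concern would be counting siblings as separate hits. Bleaching each plate separately and keeping one line per plate prevents that, giving you up to 40 independent lines. Retesting progeny removes animals that merely happened to move well, and backcrossing will expose dominant suppressors while clearing away much of the unrelated damage.

Yes, go ahead at late L4 as written. I cannot predict how many genes can mutate to suppress this phenotype, but I am confident that the stage and the breeding scheme suit the recessive alleles you want.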